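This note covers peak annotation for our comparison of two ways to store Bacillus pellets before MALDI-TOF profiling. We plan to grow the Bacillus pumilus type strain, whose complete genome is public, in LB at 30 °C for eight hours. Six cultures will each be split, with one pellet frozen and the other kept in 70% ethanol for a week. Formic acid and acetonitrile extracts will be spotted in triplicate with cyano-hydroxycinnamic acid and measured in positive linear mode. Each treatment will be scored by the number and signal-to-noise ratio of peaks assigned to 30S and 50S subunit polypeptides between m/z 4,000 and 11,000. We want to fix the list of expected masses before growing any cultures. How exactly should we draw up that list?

My starting point is to calculate ribosomal protein masses from the strain's own genome, but I need to know which departures from those masses would exceed the matching tolerance. Assuming 500 ppm in linear mode, the window at m/z 7,000 is 7,000 × 0.0005 = 3.5 Da either way.

Losing the initiator methionine removes 131.2 Da, and 131.2/3.5 is about 37 times that tolerance, so uncorrected translations would fail even with a severalfold wider window. Methylation at 14 Da or acetylation at 42 Da would also spoil a match, but these affect few small ribosomal proteins and should cost both treatments the same peaks.

Could the spectra be dominated by something else? Small acid-soluble spore proteins fall in this range and extract well in acid, but eight hours in LB at 30 °C should give mostly vegetative cells. Could storage itself move the peaks? Ethanol doesn't crosslink proteins, and any signal lost through oxidation is part of the storage damage being scored.

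Doubly charged ions could mislead me, since proteins of about 8 to 22 kDa would land in the window. Counting them could score one protein twice, so I would score only singly charged ions.

I would therefore take every annotated 30S and 50S protein, including paralogues, from the type strain genome. I would remove the first methionine when the second residue is glycine, alanine, serine, proline, valine, threonine or cysteine, and otherwise retain it unformylated. I would then calculate average masses, because isotopes will be unresolved, add 1.007 for the proton, and only then keep values between 4,000 and 11,000. Entries with overlapping windows would count once, and the list and tolerance would be fixed for both treatments.

I am confident in this list, though I expect only a subset to appear. My one precaution is to check annotated starts against Bacillus subtilis orthologues, since a misplaced start would give a wrong mass.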